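Shuffling the connection strengths of a trained, simulated neural network can leave busy neurons with too little inhibition. Performance collapses, probably through unstable activity, and learned wiring looks indispensable. Yet an untrained network with the right overall inhibition can do almost as well.

Replacing one cysteine in bacterially expressed AMPK, an energy-sensing enzyme, also costs it a phosphate that stabilises its drug pocket, possibly by preventing oxidation-driven self-phosphorylation. A weak drug response is then easily misread. Both comparisons change two things and attribute the difference to one.

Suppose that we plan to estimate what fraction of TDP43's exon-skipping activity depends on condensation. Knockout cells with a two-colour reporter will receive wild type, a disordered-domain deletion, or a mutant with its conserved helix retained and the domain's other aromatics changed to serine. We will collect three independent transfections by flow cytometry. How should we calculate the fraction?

The mutant is our shuffled network, with condensation in place of wiring and a separate splicing contribution in place of stability or the phosphate. Its shortfall would assign nearly all the domain's activity to condensation. Arithmetic cannot disentangle the two losses, so the estimate needs another construct.

Helix or no helix, full skipping needs the two flanking tryptophans, which condensation can spare. Replacing phenylalanines alone blocks condensation with little loss of skipping.

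1. Change only the phenylalanines in the C-terminal disordered segments to serine, keeping tryptophans and tyrosine.
2. Confirm loss of condensation at matched nuclear concentrations.
3. Divide each cell's skipping signal by its constitutive signal, and compare cells with equal TDP43 abundance.
4. Divide this mutant's shortfall from wild type by the deletion's shortfall. Expect a small fraction, and report it as the share of the domain's activity lost with this substitution.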